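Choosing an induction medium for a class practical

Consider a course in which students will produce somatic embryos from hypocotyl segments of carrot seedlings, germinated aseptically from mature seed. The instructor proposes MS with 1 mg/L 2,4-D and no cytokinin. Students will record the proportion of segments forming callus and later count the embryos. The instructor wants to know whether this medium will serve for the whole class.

The suitability of an induction medium depends on the species and the explant. Mature Catalpa bungei embryos, for example, can yield only brown, dying callus on 2,4-D with little cytokinin, and are better started on benzyladenine with a little naphthaleneacetic acid. Carrot hypocotyls, however, readily form embryogenic callus on 2,4-D with little or no cytokinin. Students should culture the segments for about four to six weeks, transfer friable callus to hormone-free medium, and count the embryos that develop. The instructor should prepare the medium as proposed.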